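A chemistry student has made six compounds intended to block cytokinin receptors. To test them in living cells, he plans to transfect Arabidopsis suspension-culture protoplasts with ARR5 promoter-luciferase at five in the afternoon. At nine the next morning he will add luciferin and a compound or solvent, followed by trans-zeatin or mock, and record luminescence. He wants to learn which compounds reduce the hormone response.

Question 1. When should he begin recording?

He should begin about six hours after transfection, add 1 µM trans-zeatin or mock at hour seven, and read until hour seventeen. By the next morning, basal light would mask most induction, presumably because luciferase has accumulated. Since this timing rests on one culture, he should compare starts between six and eight hours in his own.

Question 2. Is the reporter plasmid sufficient?

No, its small response can vanish in replicate noise, apparently because the cells' B-type regulators are limiting. He should add 1 µg ARR2 plasmid to 3 µg reporter per 200,000 protoplasts. This makes the hormone-specific signal roughly seven to thirty times larger, giving an antagonist something measurable to block.

Question 3. How should he score each compound?

He should calculate S, the post-treatment area under the zeatin curve minus that under its matched mock curve, and report 1 − S(compound)/S(solvent). Total light would understate inhibition. The approach was developed for proteins, so he should also use constitutively expressed luciferase to check for toxicity or direct enzyme inhibition.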